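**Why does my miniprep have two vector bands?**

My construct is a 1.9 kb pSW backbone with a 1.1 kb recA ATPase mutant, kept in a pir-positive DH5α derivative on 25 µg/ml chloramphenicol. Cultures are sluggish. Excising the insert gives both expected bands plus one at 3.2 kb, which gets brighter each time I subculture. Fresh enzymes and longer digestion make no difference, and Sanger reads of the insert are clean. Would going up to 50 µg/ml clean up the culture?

Raising the antibiotic is the usual response to an unstable plasmid, but it only helps if the unwanted cells are less resistant. Yours are probably more resistant. The new band equals your backbone plus 1.3 kb, suggesting that some copies have picked up IS10 just before cat, where it is thought to boost expression. DH5α stocks can contain this element, and 25 µg/ml is already enough to favour it with a troublesome insert.

Go down to roughly 10 µg/ml instead. Transform an early preparation that lacks the extra band, and use the reduced dose for both agar and broth, with untransformed cells as a no-growth control. Simply moving your mixed culture to less drug will not undo existing insertions. Prepare DNA from fresh colonies and reject any showing 3.2 kb.

For proof, sequence a PCR product covering the cat promoter and find IS10 bracketed by a 9 bp repeat. Dose data are sparse, so keep checking digests. If the band returns, try a pir host confirmed to be IS10-free.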